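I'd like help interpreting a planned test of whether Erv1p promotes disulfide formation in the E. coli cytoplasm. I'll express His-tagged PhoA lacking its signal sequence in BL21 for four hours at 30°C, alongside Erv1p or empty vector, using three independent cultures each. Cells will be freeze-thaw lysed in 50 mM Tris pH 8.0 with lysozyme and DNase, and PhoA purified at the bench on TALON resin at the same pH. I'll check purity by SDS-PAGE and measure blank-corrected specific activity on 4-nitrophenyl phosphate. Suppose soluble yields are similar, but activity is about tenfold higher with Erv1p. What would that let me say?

Let's draw the timeline: four hours in the cell, then lysis, purification and assay. PhoA needs its disulfides to become active, so a tenfold gain at similar yield and purity is good evidence of more oxidised, folded enzyme. But we measure at the end of that line, and we want to know what happened at the start.

Once we break the cells, glutathione is diluted and the NADPH supply that keeps thioredoxin reduced collapses. We then have reduced PhoA in aerated buffer at pH 8, with nothing blocking its cysteines, and it can oxidise and fold at the bench. Could air alone explain our result? Probably not, because both arms get the same air. That would tend to raise the control and shrink the ratio.

However, only one lysate contains Erv1p, an oxidase that uses oxygen directly and needs no membrane partner. It stays with PhoA through thawing, digestion, clarification and resin binding, perhaps an hour or more, with the opposing reductases largely out of action. Dilution will slow it, but how much would it need to do? If, for illustration, 2% of control PhoA becomes active, oxidising another 18% in the Erv1p lysate gives us the entire tenfold difference. That is plausible for a catalyst, and neither the empty vector nor a purity gel would expose it.

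So we can say that coexpressing Erv1p yields about tenfold more active PhoA after purification. Oxidation inside the cell is quite plausible, but this protocol cannot establish it. We should block free thiols before harvesting and freezing, using roughly 20 mM N-ethylmaleimide or 100 mM iodoacetamide, and keep the blocker in the lysis buffer. Native PhoA has no free cysteines, so enzyme already folded should stay active. We can check the block by mixing Erv1p-only cells with PhoA-only cells before lysis. If that mixture stays at background and the coexpression advantage persists, we can place disulfide formation in the cytoplasm.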